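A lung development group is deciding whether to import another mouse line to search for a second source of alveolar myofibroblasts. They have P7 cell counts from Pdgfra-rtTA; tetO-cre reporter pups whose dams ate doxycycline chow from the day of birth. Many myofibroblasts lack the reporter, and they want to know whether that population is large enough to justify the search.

Observed contribution is roughly true contribution multiplied by labeling efficiency, so weak induction mimics a second source. Induction requires doxycycline, and milk probably supplies too little. It follows that the drug should bypass the dam. Before importing anything, inject new pups intraperitoneally with 100 mg/kg doxycycline at P0, then feed their dam 625 mg/kg doxycycline chow until P7. The reported improvement is unquantified, so compare the labeled fraction of PDGFRα-positive cells between regimens. Pursue another source if many myofibroblasts remain unlabeled when that fraction is high.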